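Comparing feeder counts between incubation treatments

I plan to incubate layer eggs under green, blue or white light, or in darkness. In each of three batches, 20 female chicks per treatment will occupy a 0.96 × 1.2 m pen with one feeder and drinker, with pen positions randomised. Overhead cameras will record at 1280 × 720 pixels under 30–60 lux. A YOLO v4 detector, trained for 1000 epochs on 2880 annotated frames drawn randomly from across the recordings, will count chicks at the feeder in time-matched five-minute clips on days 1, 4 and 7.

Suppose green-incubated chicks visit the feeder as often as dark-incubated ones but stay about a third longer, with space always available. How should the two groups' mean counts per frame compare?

I start from the fact that the average number of chicks at a feeder equals their arrival rate multiplied by the average length of a stay. With equal group sizes, equal visit rates and no queueing, stays a third longer mean a third more chicks present. The question is whether the detector preserves that ratio.

Could 1000 epochs leave it overfitted and missing chicks in new frames? It could, but the training frames come from across these same recordings, so it faces familiar pens, ages and lighting. Missing the same fraction in both groups would cancel. To erase the effect, it would have to detect green-incubated chicks only three quarters as often as dark-incubated ones. The coloured light was applied to the eggs, and pen positions are randomised, so I see no reason for the groups to look that different on camera.

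One error wouldn't quite cancel: a busier feeder has more overlapping chicks, so the green group could be undercounted slightly more. However, an overhead view of small chicks with spare feeding space should limit that. As a rough illustration, detecting 92% rather than 95% would only reduce the ratio from 1.33 to 1.29.

I therefore expect the green group's mean count per frame to be about a third higher than the dark group's, for example four chicks against three. That reflects more time at the feeder, although the counts alone wouldn't distinguish longer visits from more frequent ones.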